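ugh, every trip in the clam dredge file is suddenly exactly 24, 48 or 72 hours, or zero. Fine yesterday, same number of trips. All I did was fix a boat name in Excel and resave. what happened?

Excel almost certainly dropped the times from your timestamps when you resaved, leaving only dates. That makes same-day trips zero hours and everything else a multiple of 24. With a CSV, it writes dates as they are displayed, and it can also change their format so that your script reads only the date.

Don't save over it again. Open a copy in a text editor and look at the departure and return columns.

1. If the times are gone, restore yesterday's file from version history, a backup or a fresh export. Reformatting won't bring them back in a CSV.
2. If the times are there, update your script's date format to match. Excel often drops the seconds and reorders the date, which can make a parser ignore the time.
3. If it's an .xlsx file, click a timestamp in Excel instead and check the formula bar. If the time is there, format the columns as yyyy-mm-dd hh:mm:ss and export again, or have your script read them as date-times.

I'd go back to the original either way, since Excel can also swap days and months and strip leading zeros from vessel IDs. Fix the boat name in your script or a text editor, then check a few durations against yesterday's. If no original survives, rebuild the times from vessel tracks or logbooks.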